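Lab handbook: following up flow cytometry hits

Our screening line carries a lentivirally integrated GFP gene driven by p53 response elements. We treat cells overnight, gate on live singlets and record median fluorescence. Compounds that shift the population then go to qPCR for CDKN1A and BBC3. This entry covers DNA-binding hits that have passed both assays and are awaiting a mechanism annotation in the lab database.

1. **Repeat both assays in parental and matched p53-knockout cells.** Doxorubicin and other intercalators that loosen nucleosomes can switch on integrated reporters without p53. At least one similarly raises native targets, so passing qPCR settles little. Verify the knockout pool by blotting treated cells.

2. **Include etoposide and CBL0137.** Etoposide damages DNA while leaving histones in place, so only parental cells should brighten. CBL0137 disrupts chromatin and should brighten both lines. Experience elsewhere is mixed, so check this pattern yourself.

3. **Titrate in small steps.** Tenfold dilutions can skip a narrow peak.

4. **Run treated cells lacking GFP.** Many intercalators fluoresce, and knockout signals must exceed this background.

5. **Record treated/vehicle and treated minus vehicle for each line.** A dim baseline can make a small gain look large.

6. **Annotate as p53-dependent only if knockout eliminates induction.** If induction remains, record an independent component, then assay histone loss alongside γH2AX to distinguish chromatin damage from DNA damage. Without the comparison, enter "dependence untested."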